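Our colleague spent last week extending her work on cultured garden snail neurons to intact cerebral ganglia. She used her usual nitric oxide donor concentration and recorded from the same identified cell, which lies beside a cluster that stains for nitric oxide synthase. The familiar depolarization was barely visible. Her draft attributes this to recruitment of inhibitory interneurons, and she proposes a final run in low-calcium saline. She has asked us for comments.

The recordings do not yet support that explanation. The neighboring cluster may keep the cell's nitric oxide response saturated, whereas a cultured cell has lost that supply and has room to respond. Low-calcium saline would not settle the matter, since it can reduce nitric oxide synthesis and silence calcium-activated potassium channels while it blocks transmission.

The most useful addition is to shut down production and repeat the original dose. She can start with 1 mM L-NAME plus 100 µM 7-nitroindazole for one to two hours, adjusting the duration until any recovery plateaus. Control ganglia should spend equally long in vehicle. She should then compare the groups' donor responses, subtracting the initial potential between spikes from that at 30 seconds and 3 minutes.

A restored depolarization would favor saturation. Because the precedent is slim, she should also check that the inhibitors and a scavenger each make the baseline more negative. If the response stays absent, her interneurons remain candidates, alongside incomplete enzyme inhibition, poor drug access, and properties acquired in culture.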